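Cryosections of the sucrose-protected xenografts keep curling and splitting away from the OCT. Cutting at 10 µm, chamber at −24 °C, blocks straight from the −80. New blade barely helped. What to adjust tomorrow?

Your blocks are most likely too cold. Leave them in the cryostat for 30 to 45 minutes, and start with the chamber and specimen head at −20 °C. If sections still shatter or roll tightly, try −18 °C. For a quick test, warm the face with a gloved thumb for a few seconds: if the next section improves, it's temperature. If the tissue instead smears while the OCT cuts cleanly, go colder, since sucrose softens it.

If a clean gap persists around the tissue, the next suspect is a film of sucrose that stopped the OCT bonding. You can often get by cutting at 14 to 16 µm and picking up immediately on a room-temperature charged slide. Otherwise, thaw one block, which fixed tissue usually tolerates, and blot the tumor well. Soak it in equal parts 30% sucrose and OCT for two hours or overnight at 4 °C, then in pure OCT for 30 to 60 minutes. Refreeze in fresh OCT in dry ice-cooled isopentane. Starting one soaking tonight would give you a fallback tomorrow.

If only the curling remains, check that the anti-roll plate is clean, unchipped and barely beyond the blade edge, and cut slowly and evenly. Leave 2 to 3 mm of OCT around the tumor so a chilled brush has something to catch.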